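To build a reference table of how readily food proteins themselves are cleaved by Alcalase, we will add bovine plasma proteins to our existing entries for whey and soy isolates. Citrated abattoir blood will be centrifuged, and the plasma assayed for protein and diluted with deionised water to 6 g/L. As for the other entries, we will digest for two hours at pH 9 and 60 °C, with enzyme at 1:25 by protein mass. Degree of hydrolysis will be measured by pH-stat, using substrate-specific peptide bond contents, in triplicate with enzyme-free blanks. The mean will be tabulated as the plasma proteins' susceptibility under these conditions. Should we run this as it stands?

The table needs degree of hydrolysis to reflect the substrate, which requires comparable enzyme activity across entries. The measurement itself looks sound. At pH 9 and 60 °C, released amino groups are largely deprotonated, and the blanks should account for most base consumption from carbon dioxide uptake. Diluted plasma's own proteases should contribute little beside the added Alcalase.

Whole plasma, however, can act on the enzyme. It contains alpha-2-macroglobulin and serpins, which can trap subtilisins. Dilution to 6 g/L leaves these at a few micromolar in total. A 1:25 dose gives about 9 micromolar enzyme if it means pure enzyme protein, and roughly a tenth of that if it means commercial liquid. Inhibition could therefore be substantial, although heat and cleavage will destroy some inhibitor.

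Citrate also carries over, probably at around 1 to 2 millimolar, and deionised water supplies no calcium. Alcalase is stabilised by bound calcium, so chelation could accelerate its unfolding and self-digestion over two hot, alkaline hours. Either effect would give a low, reproducible value resembling resistant protein, and enzyme-free blanks would reveal neither.

The plan should therefore change before the number is tabulated. An underestimate is a credible risk, though its size is uncertain. First, dialyse the plasma to remove citrate and match free calcium to the other entries. Second, follow Alcalase activity in early and late digest samples, alongside whey, using a large protein substrate such as azocasein, since macroglobulin-trapped enzyme still cleaves small peptides. If activity is comparable, tabulate the mean. If it is selectively lost, label the result as apparent hydrolysis of inhibitor-containing plasma, because it would not represent the proteins' own susceptibility.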